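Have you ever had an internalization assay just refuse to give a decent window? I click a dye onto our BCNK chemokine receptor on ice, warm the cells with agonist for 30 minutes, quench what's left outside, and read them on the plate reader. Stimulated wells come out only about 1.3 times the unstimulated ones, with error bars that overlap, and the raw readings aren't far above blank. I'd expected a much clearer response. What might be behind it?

With readings that close to blank, you're most likely short of signal, and background is compressing the ratio. Image a few wells before and after quenching, alongside cells grown without BCNK, to see which of these applies.

1. A faint rim means too little labeled receptor. Start with about 1.5 µM impermeant tetrazine dye for 5 minutes on ice. On live cells the click can slow sharply with most receptors still unlabeled, so extra time or dye may add little, and more dye can harm cells. This varies between labs, so check with a short time and dose series. If the rim is clear but only on a few cells, improve transfection or switch to flow cytometry.

2. Good puncta with poor plate readings point to detection. Use black plates, phenol red free buffer and bottom reading, and coat with polylysine to limit cell loss.

3. A rim that survives quenching means you need more quencher or a better match to the dye. Cells kept on ice throughout should lose at least 90% of their specific signal.

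4. Puncta without agonist indicate constitutive uptake, which is common among chemokine receptors. Try 5, 10 and 20 minutes, since the window may be wider early.

5. A bright rim and few puncta after agonist suggest weak stimulation. Try fresh chemokine at about 100 nM with 0.1% BSA, and check that the labeled receptor signals.

Subtract the background from cells without BCNK, then express uptake as a fraction of unquenched signal. If the window stays narrow, gating on expressing cells by flow is your best fallback.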